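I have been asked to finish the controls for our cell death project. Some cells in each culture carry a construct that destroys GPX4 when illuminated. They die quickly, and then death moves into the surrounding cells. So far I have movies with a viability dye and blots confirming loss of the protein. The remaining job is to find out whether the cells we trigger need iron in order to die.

My reflex is deferoxamine, but would it reach the relevant iron? It crosses membranes poorly, and these cells probably use their internal supply. It could stop the spread yet leave them dying, even with hours of preincubation. A negative result would tell me very little.

I need a permeable chelator, so I will use 100 µM 2,2′-bipyridyl against 0.1% DMSO. I will try adding it 30–60 minutes before illumination and keep it there, with dark wells to check toxicity.

The construct's tag will vanish, so I must identify expressing cells beforehand. They and their neighbors get separate death curves, and I will compare the areas underneath. Rescue of the expressing cells would support iron dependence.

Bipyridyl also binds other metals, so I want 3–5 µM ferrostatin-1, added before light, as corroboration. I also need a degron-free phototoxicity control and confirmation that chelation leaves GPX4 degradation intact.

Support for this chelator difference is thin, and labs disagree. I will check it here with parallel wells of 100 µM deferoxamine.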